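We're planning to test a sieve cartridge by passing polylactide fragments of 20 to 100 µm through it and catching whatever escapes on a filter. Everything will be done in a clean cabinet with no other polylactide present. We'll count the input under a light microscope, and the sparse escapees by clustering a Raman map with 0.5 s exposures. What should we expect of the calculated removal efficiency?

Stray plastic is what people normally ask about, but your cabinet holds no other source of this polymer. The weak point is that one side of your ratio counts what can be seen, while the other counts only what can be quickly identified. Identification fails where signal is feeble, typically at edges, so it shaves some objects and skips others.

Missed escapees will be scored as captured, so the cartridge may look better than it is. Split fragments can push the count the other way, while an efficiency based on area would be more consistently flattered. Findings vary from lab to lab, so overlay a map on its photograph and take longer spectra from anything unassigned.

For the real test, treat input and output alike. Count and size particles in darkfield images validated against hand marking, confirm each with about 20 s of signal near its centre, and calculate removal from confirmed particles only.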